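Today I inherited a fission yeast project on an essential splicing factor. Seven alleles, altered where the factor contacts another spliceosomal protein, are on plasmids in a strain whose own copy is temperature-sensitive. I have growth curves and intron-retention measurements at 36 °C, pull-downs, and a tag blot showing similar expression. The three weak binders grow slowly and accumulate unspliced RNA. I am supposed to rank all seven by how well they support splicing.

Before ranking anything, I need to know what else is in these cells. The tag blot shows only the plasmid product. The chromosomal protein could still be there at 36 °C, useless for splicing but holding the partner. Wild type would compete well against it and my weak binders would not. Similar expression leaves that possibility open, so I cannot yet call them defective even at 36 °C.

The ranking has to come from cells without the resident protein.

1. I will put the chromosomal gene under a doxycycline-repressible promoter. If repression is leaky, I will shuffle plasmids in a deletion strain.
2. I will confirm depletion with an antibody against the factor itself, using the tag's size shift to tell the two products apart.
3. I will use exactly the same plasmids, including wild type and empty vector. If we have a partly defective allele that binds normally, it goes in too, and should score alike in both hosts.
4. I will grow the depleted cells at 30 °C and 36 °C. Recovery at 30 °C alone might just mean that a mutant is heat-sensitive.
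5. I will remeasure intron retention after depletion, because the existing RNA data would share any bias in the growth curves.
6. I will compare hosts at 36 °C. If only weak binders improve, I will re-express the temperature-sensitive protein to see whether it pushes them back down. Whatever defect remains without it counts against the allele.

I also don't know whether this factor dimerizes. If it does, mixed dimers could make a bad allele look healthy, so all seven get retested.

Other labs have seen bias in both directions, and there may be none here. Until my comparison is done, I will report only poor complementation in this background, with competition as one possible cause.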